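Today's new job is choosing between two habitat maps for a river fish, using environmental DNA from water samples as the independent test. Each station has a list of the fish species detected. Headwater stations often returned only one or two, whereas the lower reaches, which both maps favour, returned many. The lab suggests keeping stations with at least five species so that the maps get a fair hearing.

That rule would discard headwaters, where the maps earn easy true negatives. Remaining non-detections would cluster in predicted habitat, so specificity and AUC could drop while sensitivity and precision increase. Support for this is thin and fossil-based, so I'll compare predicted-suitable shares at poor and rich stations, separately with and without the fish.

I'll treat filtering as a check on the ranking. Holding thresholds fixed, I'll score all stations, then each minimum up to five while both classes remain plentiful, noting counts, prevalence and whether the same map leads.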